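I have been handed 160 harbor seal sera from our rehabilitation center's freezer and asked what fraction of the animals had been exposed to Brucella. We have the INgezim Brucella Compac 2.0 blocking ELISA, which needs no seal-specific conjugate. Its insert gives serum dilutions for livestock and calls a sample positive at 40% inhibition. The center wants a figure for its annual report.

My first thought is to follow the insert, but anything that hinders the kit's antibody counts as inhibition. In dolphins, livestock dilutions can make up to roughly a quarter of unexposed animals look positive. Dolphin testing provisionally uses 1:20, but I need to establish a dilution for seals.

That makes reference sera my priority. I need some from culture-confirmed seals, and dozens from captive seals with no wild contact, no compatible illness and previous negative serology. Our rescued animals cannot serve as negatives, because their histories are unknown.

I will run both panels in duplicate at 1:5, 1:10, 1:20 and 1:40, then plot percent inhibition, calculated as 100 × (1 − sample optical density / negative control optical density). Keeping the 40% cut-off, I will take whichever dilution detects the most confirmed positives while giving no false positives. Simply diluting as far as possible could lose infected seals.

I will check my choice on independent sera if possible and report confidence intervals. If confirmed positives are scarce, I will call the setting provisional.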